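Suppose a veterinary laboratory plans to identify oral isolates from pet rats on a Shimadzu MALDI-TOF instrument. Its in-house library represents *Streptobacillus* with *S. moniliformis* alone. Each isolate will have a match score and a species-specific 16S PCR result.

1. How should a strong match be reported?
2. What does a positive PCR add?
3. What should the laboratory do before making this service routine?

1. Report "*Streptobacillus* sp." until near-full-length 16S sequencing and a *groEL*, *recA* and *gyrB* tree place it with the *S. moniliformis* type strain. On a Bruker Biotyper with that lone entry, a sister species can score as *S. moniliformis*. Check for the same here.

2. It adds little, because supposedly specific PCRs can amplify relatives too.

3. Sequence several high-scoring isolates beside a confirmed control, since laboratories' results differ and the frequency of false matches is unsettled. Issue species names only for isolates that sequencing confirms.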